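A label trusted as specific in one setting may pick out additional cells in another. Fluorescent bacterial sugars, for example, identify the B cells whose antibodies recognise them. Yet probes made from group B Streptococcus capsules also stain unrelated B cells, probably through receptors for sialic acid, and so inflate the count.

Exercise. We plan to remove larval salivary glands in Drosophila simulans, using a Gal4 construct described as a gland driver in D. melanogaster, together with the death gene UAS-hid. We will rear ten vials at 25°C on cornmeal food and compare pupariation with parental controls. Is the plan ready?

Solution. Not yet, because a selector is being carried beyond the setting where it was described. The driver stands for the probe, and any other expressing tissue for the unrelated B cells. Deaths from losing that tissue would exaggerate the glands' importance.

In simulans this is only a suspicion. In melanogaster, however, the gland drivers AB1, C147, T155 and 34B leave no larvae alive with hid, probably through expression in vital tissues. What works there is GawB-derived hsp70-Gal4, constitutively active in the glands, used without heat shock and below 30°C.

Treat that construct as a candidate for simulans. Cross each candidate to nuclear GFP and inspect all three instars at 25°C. Then pilot the hid cross on fresh, moist yeast paste, since the glands are thought to lubricate food. A suitable driver should give puparia from larvae with no detectable glands. If every larva dies, change the driver.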